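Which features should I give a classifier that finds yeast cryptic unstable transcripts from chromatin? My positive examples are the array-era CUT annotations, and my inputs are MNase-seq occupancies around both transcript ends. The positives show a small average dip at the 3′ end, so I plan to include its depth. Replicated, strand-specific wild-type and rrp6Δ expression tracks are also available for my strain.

Retest every positive for stabilisation before training. From normalised tracks, compute (rrp6Δ + 1)/(wild type + 1) at each base, and keep entries that remain at least roughly doubled. Then plot occupancy for retained and excluded entries separately.

Stable RNAs tend to have 3′ depletion, so a mislabelled minority could supply your dip and teach the model to find the wrong class. If the dip sits mostly in excluded entries, it is no CUT signature. Train on retained positives, and leave low-coverage entries unlabelled, because they may be faint CUTs.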